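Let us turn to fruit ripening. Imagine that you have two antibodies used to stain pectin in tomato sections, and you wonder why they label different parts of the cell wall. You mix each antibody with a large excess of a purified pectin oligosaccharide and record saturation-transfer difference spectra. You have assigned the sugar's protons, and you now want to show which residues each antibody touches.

Most of you would set the biggest STD to 100% and call the silent residues unimportant. But binding can broaden a key residue's signals until they give no STD, even at 50-fold excess. So first overlay each antibody's unfiltered off-resonance spectrum on that of the free sugar, recorded under matching conditions. If particular protons broaden severely only with antibody, skip the percentages for that antibody. Mark those protons as probably involved, mark the survivors with clear STD, and read both together. Only a sharp, silent residue earns "no contact detected."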